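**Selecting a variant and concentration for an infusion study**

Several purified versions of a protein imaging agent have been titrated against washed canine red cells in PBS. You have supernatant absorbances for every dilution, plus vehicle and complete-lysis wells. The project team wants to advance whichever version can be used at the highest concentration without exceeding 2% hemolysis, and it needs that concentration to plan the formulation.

Ceilings read from vehicle-subtracted curves may be too high and may favor the wrong variant.

**Cause:** Protein can suppress the lysis that washed cells undergo in bare PBS. Vehicle wells then overstate the background in sample wells. A gap worth just a few percent of complete lysis is enough to conceal a breach of your limit, even where a curve sits level with vehicle.

**Remedy:** Postpone the ranking and repeat the titrations beside bovine serum albumin (BSA) in the same vehicle, equimolar at every dilution. Match mass as well if the proteins differ greatly in size. Convert absorbances to percentages with 100 × (A_variant − A_BSA) / (A_complete − A_BSA). For each variant, find the highest tested concentration before the curve exceeds 2%, and rank on that. Keep vehicle wells as a separately reported control.

**Before committing:** If a narrow excess decides the winner, verify its dose dependence and compare it with a second inert protein, because proteins differ in how well they protect. If you put carrier BSA in all wells, test without it too, as albumin can inhibit some lytic agents.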